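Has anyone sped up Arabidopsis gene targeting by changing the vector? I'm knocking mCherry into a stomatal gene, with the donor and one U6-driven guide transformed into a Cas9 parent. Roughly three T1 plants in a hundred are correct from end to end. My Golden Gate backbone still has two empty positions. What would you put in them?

Most people would fill them with more guides, but I'd leave them empty. Yours already works well. Additional cassettes, matching or different, may not increase cutting and can shrink your correct knock-ins to a fraction of what you get now. Junction positives can remain plentiful, so you wouldn't notice. Save stacking for a locus that barely targets. Reports do conflict, so check for yourself if tempted: dip old and new vectors together, and count only plants whose complete, correct allele amplifies with primers outside both arms.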